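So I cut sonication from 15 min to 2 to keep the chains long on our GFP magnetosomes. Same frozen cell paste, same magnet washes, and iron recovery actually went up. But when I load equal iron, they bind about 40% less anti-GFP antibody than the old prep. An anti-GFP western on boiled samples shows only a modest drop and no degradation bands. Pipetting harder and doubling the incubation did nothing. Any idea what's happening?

My best bet is that two minutes left unbroken or partly broken cells. They still contain chains, so they follow the magnet and count towards your iron, but antibody can't reach their GFP. Boiling exposes it, which explains why the western drops less than the binding. Half or more of a cell's iron may also lie outside magnetite and only washes away after lysis, so poorer lysis can look like higher recovery.

The other likely cause is that longer chains bundle together or retain debris and DNA, hiding some of the surface. To tell these apart, compare both preps by phase contrast with DAPI, looking for spiral cells versus clumps. Negative-stain TEM will reveal chains still inside broken envelopes, and a Coomassie gel at equal iron will show cellular carryover.

If you find cells, use two or three French press passes, which usually preserve chains better than prolonged sonication. Otherwise, sonicate aliquots of thoroughly resuspended paste for 2, 4, 8 and 15 minutes, pulsed on ice, counting cells before and after. Choose the shortest time that gives nearly complete lysis and restores binding per unit iron. You can reprocess the current prep too, then rewash and remeasure its iron. Losing both cells and iron relative to an aliquot that was only rewashed would support carryover.

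If you see only bundles, try DNase I at about 10 µg/mL with magnesium, extra washes and brief bath sonication. For persistent debris, pellet the magnetosomes through a 60% sucrose cushion. Cells containing chains can pellet through it too, so they need breaking first.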